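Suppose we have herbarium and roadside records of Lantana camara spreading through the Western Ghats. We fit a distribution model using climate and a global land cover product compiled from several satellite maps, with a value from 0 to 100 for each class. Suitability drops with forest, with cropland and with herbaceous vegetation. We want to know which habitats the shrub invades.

Ordinarily we would treat these values as percentage cover, but they also encode agreement. Imagine four equally weighted maps. Unanimity gives one class 100, whereas four different labels give four classes 25 each. Disagreement therefore lowers the maximum, as real mixture does, and plants in disputed pixels appear to avoid every class.

It follows that C = max(p1, ..., pK), over all class scores except open water, modelled or not, indicates certainty. Map C alongside suitability. If suitable, occupied pixels have lower C than the background, suspend conclusions about avoidance or edges pending ground checks.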